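To a network biologist, unusual connections among disease genes look like a mark of disease. However, those genes cluster in biological functions that have unusual connections anyway. Comparing them with genes of matching function usually narrows the difference.

In brain imaging, an MRI change plotted against the spread of nerve fibre directions also carries a density effect, because regions with more spread tend to have less myelin. Analysing spread alone can select the wrong explanation.

In both, an accompanying trait contributes to the comparison.

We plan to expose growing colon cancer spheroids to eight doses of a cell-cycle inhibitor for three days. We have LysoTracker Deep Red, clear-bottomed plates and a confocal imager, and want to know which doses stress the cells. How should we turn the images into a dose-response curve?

These groups will also differ in a second respect, size, and any summed score favours the larger.

- Stress corresponds to disease status or fibre spread.
- Living tissue corresponds to gene function or myelin density.
- Total fluorescence corresponds to the unadjusted comparison, and could make controls seem most stressed.

In prostate spheroids, Deep Red labels the viable rim, arrest barely brightens it, and the total falls with dose like ATP. For colon spheroids that remains a suspicion. Stain at 20 nM, fix a reading time once uptake levels off, and record total, mean and area separately. Measure ATP in the same wells. If both curves descend, with midpoints within about twofold, report the total as viability.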